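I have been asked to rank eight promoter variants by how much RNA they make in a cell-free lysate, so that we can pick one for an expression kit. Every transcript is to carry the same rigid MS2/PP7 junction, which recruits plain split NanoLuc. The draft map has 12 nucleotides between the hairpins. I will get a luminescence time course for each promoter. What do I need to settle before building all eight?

Ordinarily I would accept any spacer that leaves the halves within reach, but reach does not predict light from a rigid tag. In one such junction in lysate, signal is strong at 3 nucleotides, gone at 11 and partly back at 21. Rotation around the helix is the likely reason, though the dark version might simply fold wrongly. If our 12 is also dark, I would be ranking promoters on background.

Nothing in this job requires 12. I can use M-3-P, the 69-nucleotide junction with MS2 first, three spacer nucleotides and PP7 second. I must check the map, as the reverse order gives no signal. SmBiT goes on the MS2 coat protein and LgBiT on the PP7 coat protein. Lengthening the protein linkers would gain me little.

I also need an RNA titration in our lysate, with no-RNA and binding-defective controls. Excess RNA reduces light, so a strong promoter could pass for a weak one.

I will build all eight with M-3-P and rank them at early times, while light still rises with RNA.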